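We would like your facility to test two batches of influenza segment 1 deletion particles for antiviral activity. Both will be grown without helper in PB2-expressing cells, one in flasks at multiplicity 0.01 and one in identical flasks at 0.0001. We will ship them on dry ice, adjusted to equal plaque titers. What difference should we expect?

Your matching step certifies something less demanding than the activity we will test. Hidden defects survive that kind of check, so it errs toward optimism. In some Arabidopsis mutants, chromosomes appear whole until sister chromatids separate and fragments emerge, probably because cohesion had been holding the pieces together.

Equal titers could likewise conceal an incomplete product, and you might blame the resulting gap on shipping.

Expect the 0.0001 batch to be weaker, possibly by more than tenfold, although that size rests on one construct. Your cells provide PB2, so plaques and hemagglutination do not depend on the interfering segment. Very sparse inoculation can leave much less of that RNA, probably because particles missing it multiply without co-infection to restore it.

Please send extra aliquots for junction RT-qPCR against segments 5 and 8. We will challenge non-complementing cells at multiplicity 0.01, because a heavy challenge masks differences, and rank your batches by how far they reduce plaque output.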